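Grading balance difficulty with strobe goggles

With strobe goggles that lengthen only the opaque phase, a higher setting can fail to produce more sway than a lower one in young adults standing on one leg on a firm surface. Anyone who takes the settings as low and high doses may therefore be comparing equally difficult conditions. In chronic ankle instability, the lower setting can even produce faster sway and separate patients from healthy people better, although the evidence for this reversal is thin.

Whenever the clear phase stays fixed and the opaque phase lengthens, occlusion rises and flicker slows, so a difference between settings cannot be attributed to occlusion alone. With durations in seconds, the occluded fraction is opaque / (clear + opaque), and frequency in hertz is 1 / (clear + opaque).

The sway pattern applies to levels 2 and 6 on Senaptec goggles, with level 2 presented first. Both have a 0.1-second clear phase. Level 2 is opaque for 0.1 seconds, giving 50% occlusion at 5 Hz, and level 6 for 0.47 seconds, giving 82.5% at 1.75 Hz. The same pattern shouldn't be assumed for milder settings or dynamic tasks.

The cause is unknown. Faster flicker may itself be destabilizing, or extra occlusion may remove little useful information. The strongest rival is practice, which could mask the difficulty of whichever setting comes second.

With any similar goggles, report occlusion and frequency, and counterbalance the order where safe. A workable analysis treats settings as categories, expresses sway as percent change from normal vision, and tests the group-by-setting interaction before pooling, since pooling can hide a group difference. Record failed trials too, because discarding them may hide the worst sway, and repeats add practice and fatigue.

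If your conclusion depends on graded difficulty, pilot both settings in both orders with your population and task, alongside eyes-open and eyes-closed trials. Compare sway velocity and failures. If whichever comes first is worse, add familiarization. If the higher setting is otherwise no harder, first try milder settings or flicker-free dimming, though neither is a proven fix.

One fixed strobe setting remains a sound challenge against normal vision. On a firm surface, expect level 2 or 6 to raise sway velocity by roughly half. Moving from firmer to softer foam, such as 110 to 60 kg/m³, does grade difficulty. So does raising foam softness and strobe level together, although that cannot isolate the contribution of vision.

If you only need a visual challenge, choose one setting and keep it. If you need overall difficulty to rise in steps, use progressively softer foam. Use strobe settings as graded steps only when the higher one proves reliably harder in both orders.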